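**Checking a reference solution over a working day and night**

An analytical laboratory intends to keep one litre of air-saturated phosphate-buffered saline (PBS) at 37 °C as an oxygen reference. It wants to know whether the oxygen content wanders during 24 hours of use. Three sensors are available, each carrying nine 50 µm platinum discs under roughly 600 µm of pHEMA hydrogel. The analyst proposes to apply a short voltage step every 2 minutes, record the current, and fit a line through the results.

The most consequential setting in this experiment is the time between readings. Two minutes seems ample for oxygen to diffuse back, and the familiar faults, depletion and fouling, both shrink a signal. Yet platinum microelectrodes under thick pHEMA do the opposite when pulsed this often in air-saturated PBS. Their signal grows by roughly two thirds in a day, so the fitted line would show oxygen increasing in a perfectly steady reference.

Reading once an hour reduces this drift about twentyfold. The cause of the growth is unsettled: reactive intermediates of oxygen reduction may change the hydrogel, or repeated pulses may activate the platinum, which reverts during long rests. The longer interval helps in either case. It also sacrifices little, since these sensors take more than half an hour to respond fully.

The procedure is as follows.

1. Soak the sensors in PBS for at least one day.
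2. Record a starting value for each in freshly air-saturated PBS at 37 °C. For this and every later reading, hold the electrode at −0.5 V against Ag/AgCl for 20 seconds and take the mean current over the last 5 seconds.
3. Transfer the sensors to the reference solution and read them hourly, leaving them at rest in between.
4. After 24 hours, measure freshly air-saturated PBS again at the same temperature. The difference from step 2 is the sensor's net change, within which opposing drifts can cancel.
5. Plot each sensor's current against time and fit the line. Reduction currents are negative, so a negative slope means that the signal is growing.

The analyst should therefore replace the proposed 120-second interval with 3,600 seconds, fit the 25 points from each sensor, and report each trend alongside that sensor's before-and-after change.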